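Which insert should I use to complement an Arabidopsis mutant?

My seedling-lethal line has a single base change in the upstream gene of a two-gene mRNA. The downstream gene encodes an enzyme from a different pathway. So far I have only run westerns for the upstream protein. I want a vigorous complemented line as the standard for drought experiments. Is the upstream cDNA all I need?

Use both coding sequences, intact and in their native arrangement. Although the proteins do different jobs, they depend on the same RNA, so your mutation could reduce both. The upstream cDNA might then give surviving but weak plants, making a misleading drought standard.

This caution comes from one fly allele, so check yours. Run replicate westerns for the downstream enzyme in young mutants and complemented seedlings, expressing each enzyme-to-loading-control ratio as a fraction of wild type. Compare growth with matched wild type too. The shorter insert is fine if the enzyme proves unaffected.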